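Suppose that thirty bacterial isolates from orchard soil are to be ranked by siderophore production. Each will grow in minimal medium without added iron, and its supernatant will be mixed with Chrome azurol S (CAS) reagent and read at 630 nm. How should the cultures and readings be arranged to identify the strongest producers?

A reading arises when secreted siderophore removes iron from the dye and lowers its absorbance. Within the linear range, the fraction (blank − sample)/blank therefore tracks the concentration in that particular culture.

Call this concentration T(s, c), for strain s on carbon source c. Ranking on one source assumes that changing c preserves the order of strains. That assumption fails, because titers can move fivefold and the best source differs between strains.

Each T is thus a lower bound on what a strain can make, and the largest is the closest bound available. This gives the score S = max T, taken over separate cultures on 20 mM glucose and 30 mM succinate, plus another substrate where feasible. Those two supply equal carbon, since 20 × 6 = 30 × 4. Production can start late or fade, so the maximum also covers days 3, 5 and 9.

Phosphate interferes with CAS, but lowering it can cost one rhodococcus up to two-thirds of its yield. Dilution after growth cannot alter production, so grow at about 70 mM phosphate and dilute supernatant and blank fivefold in water, confirming that diluted medium reads like water. T is then five times the concentration read from desferrioxamine B standards in equally diluted medium.

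Rank the thirty isolates by S, treating close scores as ties.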